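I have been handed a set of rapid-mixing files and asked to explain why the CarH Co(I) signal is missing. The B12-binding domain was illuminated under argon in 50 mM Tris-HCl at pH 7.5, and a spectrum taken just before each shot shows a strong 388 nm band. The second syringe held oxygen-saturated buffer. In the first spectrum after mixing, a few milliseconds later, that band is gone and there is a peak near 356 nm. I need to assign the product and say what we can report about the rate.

The Tris catches my eye, because it shortens the life of CarH-bound Co(I) relative to phosphate. That matters in anaerobic samples, where Co(II) grows in over tens of minutes. These shots were mixed with oxygenated buffer, and the change was over in milliseconds, far too soon for that slow route to contribute. The ordinary reading is right: oxygen converted Co(I) to Co(III), which takes about a millisecond in CarH. Switching to phosphate would not rescue the signal.

I will subtract the buffer blank and scale the starting spectrum for dilution on mixing. Next I will compare the product with a Co(III) reference, expecting a peak at 352–359 nm, and check that no Co(II) band has accumulated at 475 nm.

I cannot fit a rate constant to a reaction that finished before the first spectrum. I will add the instrument's dead time to the first acquisition time and report that oxidation was complete within that interval, giving the buffer, pH, temperature and oxygen concentration after mixing.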